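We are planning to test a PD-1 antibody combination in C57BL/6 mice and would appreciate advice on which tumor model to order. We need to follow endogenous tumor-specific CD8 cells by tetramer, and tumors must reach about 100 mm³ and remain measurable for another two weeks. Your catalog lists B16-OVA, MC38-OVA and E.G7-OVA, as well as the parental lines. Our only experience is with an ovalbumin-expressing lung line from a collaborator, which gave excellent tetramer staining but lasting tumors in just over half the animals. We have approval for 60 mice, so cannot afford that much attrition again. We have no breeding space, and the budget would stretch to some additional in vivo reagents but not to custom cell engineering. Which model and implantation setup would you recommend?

I'd order parental MC38 and follow endogenous CD8 cells with the H-2Kb p15E tetramer, which detects a response to a retroviral antigen the line naturally expresses. MC38 takes reliably and is partly sensitive to PD-1 blockade, leaving room to show a combination benefit. Your earlier losses were probably rejection driven by ovalbumin, and both MC38-OVA and E.G7-OVA can regress for the same reason.

Inject 500,000 cells in 100 µL subcutaneously into one shaved flank of mice aged 8 to 10 weeks. Use low-passage, mycoplasma-free cells in log phase, keep them on ice, and inject within 30 to 45 minutes. PBS usually suffices, although mixing 1:1 with growth factor reduced Matrigel can improve consistency. Expect 100 mm³ at roughly days 7 to 12. Controls may approach humane limits within the next two weeks, so randomize promptly at 80 to 100 mm³.

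Spend eight mice on a pilot, four each at 200,000 and 500,000 cells, to check take, growth window and tetramer staining in your stock. That leaves 52 to fill four groups of 12 for isotype, anti-PD-1, partner and combination. A usual anti-PD-1 regimen is 200 µg of RMP1-14 intraperitoneally every three to four days for three or four doses.

Blood sampled about a week into treatment lets you follow responses without extra animals, although frequencies will be much higher in tumors. If tumor staining is essential, reserve a few mice per group for that time, because good responders may have nothing left later. Stain with tetramer first and use CD8 clone KT15 to limit interference. Adpgk tetramer is a useful second readout, but confirm that your subline carries the mutation.

If you must use ovalbumin, choose B16-OVA at about 200,000 cells. It generally takes well, but responds weakly to PD-1 blockade alone and may ulcerate or outgrow your window. For a rejection-prone line like your collaborator's, one 200 µg intraperitoneal dose of depleting anti-CD8 at implantation may rescue take, with CD8 cells returning and infiltrating by about three weeks. I'd keep that as a fallback, because treatment must wait for recovery, and blocking the early response may weaken later immunotherapy even once counts are normal. Checking that would take extra mice for a pilot and undepleted treated controls, comparing responses and the residency marker CD103 on tumor-specific CD8 cells.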